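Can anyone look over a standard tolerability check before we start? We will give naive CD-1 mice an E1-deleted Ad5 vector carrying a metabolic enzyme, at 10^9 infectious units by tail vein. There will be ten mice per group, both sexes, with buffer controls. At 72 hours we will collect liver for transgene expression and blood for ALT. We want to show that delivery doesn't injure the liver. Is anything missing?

Best answer: Your safety measurement is borrowing its timing from your expression measurement. Yet a delivery vehicle can cause harm on arrival as well as through what it later does. If the first effect is transient, a sample chosen to suit the second can look perfectly healthy.

This can happen with the related Δ24 oncolytic adenoviruses in mice. Enzymes can rise by about 12 hours, alongside a loss of Kupffer cells, the macrophages that capture virus in the liver, and both can be back to normal at 72 hours. Incoming capsids are the likely cause. Late injury, when it occurs, is linked to viral gene expression. Deleting E1 leaves the capsid in place, so I would suspect that your plan could miss an early episode and overstate tolerability. That isn't established for your vector, dose and strain, and even the Δ24 results are inconsistent across labs.

Settle it with a pilot against buffer at 6, 12, 24, 48 and 72 hours. For the main experiment, plan on a small bleed near 12 hours as well as your 72-hour collection, adjusting if the pilot warrants it. Add AST and LDH to ALT, and record physical particles, since infectious units don't tell you the capsid load. Claim tolerability only if both the early and late samples support it.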